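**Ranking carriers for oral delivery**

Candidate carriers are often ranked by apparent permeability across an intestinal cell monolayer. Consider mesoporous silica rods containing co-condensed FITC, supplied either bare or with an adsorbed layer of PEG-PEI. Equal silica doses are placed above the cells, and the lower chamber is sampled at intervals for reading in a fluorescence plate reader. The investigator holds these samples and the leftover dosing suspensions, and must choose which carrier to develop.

Apparent permeability is P = (dQ/dt)/(A × C₀), where Q is the cumulative amount transported, A is the membrane area and C₀ is the donor concentration. The ranking depends on measuring Q correctly. Despite its positive charge, PEG-PEI can cut fluorescence at neutral pH to between about a fifth and a twentieth. A shared calibration could thus eliminate the better carrier.

Prepare a separate standard series from each dosing suspension in transport medium. Add NaOH to 1 M in standards, blanks and samples, and rock them overnight to dissolve the silica and free the dye. Read them together, exciting near 490 nm and collecting near 520 nm. Concentration equals (signal − blank)/slope, using that carrier's slope. Convert to Q using the chamber volume, allowing for earlier withdrawals.

The extent of dimming is poorly established. Measure it by dividing the coated signal by the bare signal, both blank-corrected, at equal silica concentration and gain.

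Finally, digestion counts all dye, including leaked label. Before selecting a carrier on a small flux, confirm independently that intact particles crossed.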